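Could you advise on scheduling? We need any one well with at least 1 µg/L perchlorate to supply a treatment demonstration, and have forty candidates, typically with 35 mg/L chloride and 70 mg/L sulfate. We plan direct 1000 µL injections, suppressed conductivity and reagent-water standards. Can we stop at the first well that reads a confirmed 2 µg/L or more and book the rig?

You are comparing mineral-laden samples with pure standards, and a sample's other contents often mute its signal. With large injections, ordinary anions can take 30–50% off perchlorate readings near 1 µg/L, more as volume increases or concentration drops. Labs' findings are inconsistent, so check recovery if you ever need to certify a well as below a limit.

This error only pushes readings down, however, and you will act only on a high one. A well reading 2 µg/L qualifies whether or not signal was lost, and you need not find every eligible well. Keep your calibration and direct injections, stop at that first result, and book the rig.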